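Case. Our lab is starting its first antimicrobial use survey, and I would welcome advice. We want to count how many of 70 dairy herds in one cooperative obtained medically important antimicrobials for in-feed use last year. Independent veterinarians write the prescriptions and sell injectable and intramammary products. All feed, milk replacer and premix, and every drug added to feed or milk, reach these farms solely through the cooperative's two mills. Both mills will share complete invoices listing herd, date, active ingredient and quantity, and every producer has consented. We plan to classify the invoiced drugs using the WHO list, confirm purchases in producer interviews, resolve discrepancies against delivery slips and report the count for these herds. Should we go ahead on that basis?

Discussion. The quantity sought is the number of these 70 herds that obtained at least one medically important antimicrobial for in-feed use last year. The plan holds if the invoices capture every such acquisition and allow it to be classified.

The first possible failure is a missing supply route. Mill records would badly undercount total dairy antimicrobial use, because veterinarians sell the injectable and intramammary products. Those products fall outside this question, however. Medicated milk replacer or powders stirred into calf milk would be a more relevant gap, but these are stated to come solely through the two mills. The veterinarians' prescriptions would therefore reveal no additional in-feed purchases.

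Misclassification is the next candidate. Trade names can conceal a drug, and counting every medicated feed would inflate the result with ionophores such as monensin. Here the invoices name the active ingredient, and the WHO list is known to place ionophores outside the medically important classes, so the planned classification handles both problems.

Purchases can also differ from consumption, since feed may be stored, discarded or given at an unknown dose. That would affect an estimate of animal exposure, but the outcome here is whether a herd obtained the drug, which a dated invoice naming the herd records directly. A producer might not remember that a milk replacer was medicated, or an order might be billed to the wrong account. Either would appear as a disagreement between invoice and interview, and the delivery slips are already assigned to settle it.

Selection bias does not apply, because both mills are supplying complete records and every producer has consented. One cooperative may be unrepresentative of the wider industry, but the count will be reported for these herds alone, making it a census without sampling error.

No objection survives the stated facts, and confidence is high that the records match the question. The survey should go ahead as proposed.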